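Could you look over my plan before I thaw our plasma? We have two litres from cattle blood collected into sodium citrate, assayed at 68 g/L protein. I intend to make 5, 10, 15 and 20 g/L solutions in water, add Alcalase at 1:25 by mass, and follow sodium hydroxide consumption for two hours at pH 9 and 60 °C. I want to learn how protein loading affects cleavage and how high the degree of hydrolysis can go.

Dialyse before making those solutions. Water dilutes protein, salts and anticoagulant together, so your series cannot separate their effects. Even at 5 g/L, expect a result about a third below what the proteins can reach.

1. Keep some plasma untreated. Put the remainder in 14 kDa tubing in cold distilled water, and replace the water until its conductivity remains around 1 µS/cm.
2. Assay the recovered protein. Your 68 g/L will no longer apply, so base dilutions and Alcalase doses on the new figure.
3. Run your four loadings, adding untreated controls at 5 and 20 g/L.
4. Calculate percentage hydrolysis as 100 × base volume (mL) × normality / (protein mass (g) × 0.992 × 8.3).
5. Compare the height and slope of the two series, and verify any gap by assaying free amino groups.

I would expect the dialysed series to be higher and roughly flat, meaning that any untreated decline should not be assigned to protein loading. That expectation rests on a single plasma source, and your controls will show whether it holds for yours.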